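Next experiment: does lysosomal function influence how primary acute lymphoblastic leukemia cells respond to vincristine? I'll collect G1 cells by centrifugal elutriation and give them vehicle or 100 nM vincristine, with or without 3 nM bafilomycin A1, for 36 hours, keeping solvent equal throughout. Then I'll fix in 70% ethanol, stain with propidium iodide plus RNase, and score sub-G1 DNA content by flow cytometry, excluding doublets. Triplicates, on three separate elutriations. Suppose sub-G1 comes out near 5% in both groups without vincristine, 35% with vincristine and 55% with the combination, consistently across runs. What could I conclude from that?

Bafilomycin can itself kill leukemia cells, so I'd first consider whether you are just adding two toxicities. Raising sub-G1 from 35% to 55% by independent killing would require it to kill about 30% of the cells otherwise spared. Your bafilomycin-only group stays at the 5% baseline, so that explanation doesn't fit.

Bafilomycin also removes the pH gradient that traps weak bases in lysosomes, and vincristine is a weak base. It could therefore make more drug available to tubulin, as well as impairing autophagy and lysosomal degradation. Your data cannot size those contributions, but either would be a way for lysosomal function to influence the response. At 3 nM, effects unrelated to the vacuolar ATPase are less likely.

Finally, ethanol fixation and washing let cleaved DNA escape, so sub-G1 measures DNA loss, and one cell can yield several fragments. To account for twenty percentage points, bafilomycin would have to substantially change how already dying cells break up. There is no particular reason to expect that, and solvent and handling are matched. Excluding tiny debris and checking an unfixed aliquot with a viability dye would address it.

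You could conclude that a bafilomycin dose with no detectable effect on sub-G1 alone sensitises these G1-enriched cells to vincristine, raising drug-induced sub-G1 from about 30 to 50 percentage points above baseline. This supports a protective role for lysosomal acidification, without establishing that autophagy is responsible. Confirming loss of acidification at 3 nM and reproducing the effect with a mechanistically different lysosomal inhibitor would strengthen that attribution.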